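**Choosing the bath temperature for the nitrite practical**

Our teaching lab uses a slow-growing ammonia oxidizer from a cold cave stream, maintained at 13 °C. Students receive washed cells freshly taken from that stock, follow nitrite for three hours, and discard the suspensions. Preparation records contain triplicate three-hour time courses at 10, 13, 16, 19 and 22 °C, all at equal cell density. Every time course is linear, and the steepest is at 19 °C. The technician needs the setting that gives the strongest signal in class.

These readings arise from existing cells oxidizing ammonia for a fraction of one generation. Warmth can cause decline over successive passages, which matters when choosing a growth temperature. These suspensions are discarded after three hours, so serial passaging is unnecessary.

1. Fit nitrite against time for each tube, because nearly constant biomass gives linear accumulation.
2. Average the replicate slopes and choose the highest, here 19 °C, because the records already cover the whole period of use.
3. Label the setting "three-hour assay temperature," because that is what was measured.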